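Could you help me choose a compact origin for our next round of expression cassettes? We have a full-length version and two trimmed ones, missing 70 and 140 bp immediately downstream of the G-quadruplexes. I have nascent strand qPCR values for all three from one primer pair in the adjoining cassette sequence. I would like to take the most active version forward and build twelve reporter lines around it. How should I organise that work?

Nascent strand signal depends on an amplicon's distance from the G-quadruplexes, even with kilobase-long strands. Trimming brought your amplicon closer, so it may flatter the shorter origins. Before building anything, remeasure with amplicons moved 70 and 140 bp further into the cassette for the respective deletions. Match motif-to-midpoint distances within about 20 bp, calibrate each pair on that line's genomic DNA, and normalise to a strong endogenous origin. Less than 200 bp can matter about twofold, although evidence is limited, so compare several matched distances in two independent clones before choosing.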